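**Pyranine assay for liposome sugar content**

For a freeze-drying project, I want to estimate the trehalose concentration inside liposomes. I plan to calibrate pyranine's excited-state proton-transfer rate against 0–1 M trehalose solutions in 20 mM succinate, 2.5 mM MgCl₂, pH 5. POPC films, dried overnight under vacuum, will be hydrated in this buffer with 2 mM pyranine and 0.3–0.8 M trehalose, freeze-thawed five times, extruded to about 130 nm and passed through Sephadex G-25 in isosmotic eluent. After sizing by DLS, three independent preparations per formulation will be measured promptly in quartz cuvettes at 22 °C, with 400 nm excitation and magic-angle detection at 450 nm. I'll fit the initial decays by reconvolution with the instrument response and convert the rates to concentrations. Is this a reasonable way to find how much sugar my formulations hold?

Pyranine's decay at 450 nm reports how quickly the excited dye loses a proton to its immediate surroundings. Trehalose slows that transfer by changing the availability and mobility of water, but anything else that restricts nearby water could also read as sugar.

Several possibilities seem harmless. At pH 5 the ground-state dye is almost entirely protonated, which suits 400 nm excitation. Succinate can accept protons, but it is also in the standards. Magic-angle detection removes rotational artifacts, the column removes external dye, and isosmotic elution with prompt measurement limits swelling and leakage.

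The membrane, however, is missing from the calibration. As a rough estimate, a 130 nm vesicle holds a thousand dye molecules facing 65,000 inner-leaflet lipids, equivalent to over 100 mM lipid in the lumen. Even weak binding could therefore capture much of the probe. Pyranine is very water soluble, but its sulfonates can associate with choline headgroups, and magnesium adsorbed to POPC could encourage this. Dye at that interface would probably transfer protons more slowly, so liposomes containing no trehalose could appear to hold some. Fitting only the initial decay would not remove the problem, because both populations contribute from the start. Nor could I safely subtract a constant offset, since trehalose interacts with headgroups and may change the bound fraction.

I think overestimation from bound dye is a substantial risk, though I am unsure of its size. Before converting any rates, I would add one validation experiment, comparing sugar-free and high-trehalose liposomes with their matching bulk solutions by both decay and time-resolved anisotropy. If the sugar-free vesicles read zero and neither preparation shows an extra, slowly rotating population, the calibration is reasonable. Otherwise, I would measure trehalose enzymatically in lysed vesicles, purified in a trehalose-free isosmotic eluent, and report it per amount of lipid.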